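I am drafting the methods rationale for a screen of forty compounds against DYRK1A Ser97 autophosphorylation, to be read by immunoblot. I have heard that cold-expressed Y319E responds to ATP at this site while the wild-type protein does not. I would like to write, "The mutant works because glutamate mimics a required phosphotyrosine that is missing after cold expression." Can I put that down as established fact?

No, present that as the likely explanation. The behavior itself can be stated firmly, so I would write, "Purified wild type gains essentially no Ser97 phosphate with ATP after cold expression or phosphatase treatment, whereas cold-expressed Y319E does. Glutamate probably mimics a prerequisite phosphotyrosine, whose formation may also be suppressed in the cold." Your assay does not depend on proving that mechanism. Use the qualified wording, screen your forty compounds on cold-expressed Y319E against vehicle and no-ATP controls, and confirm hits by adding them to cells before inducing wild type.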